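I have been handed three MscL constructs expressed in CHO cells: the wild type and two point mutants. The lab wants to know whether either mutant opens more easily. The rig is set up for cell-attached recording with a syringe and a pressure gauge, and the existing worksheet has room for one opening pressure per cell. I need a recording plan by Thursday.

One box per cell invites me to write down the first ramp and move on. But early ramps often give partial responses, bursts of small events whose threshold hardly depends on the variant, probably because the cytoskeleton resists stretch. I could miss a sensitive mutant entirely.

So I need to keep cycling each patch until I have several full responses, which are larger, less noisy and close sharply on release. I'll match pipettes at 6–10 MΩ, ramp through any flickers to about 150 mmHg, release and wait for recovery. Ten cycles is my starting guess. Pilots will fix the cap, ramp rate and rest interval.

I'll sort sweeps by shape with construct and pressure hidden, dropping any that miss baseline. Threshold is the pressure at the first evoked current. Each cell contributes its mean full threshold to the comparison.

The worksheet also needs columns for partial threshold, cycles to conversion and failure to convert. If a patch never converts, its full threshold stays blank.

The evidence behind this is narrow and comes from neurons, so I'll check that excised CHO patches agree with my full thresholds and that reporter-only cells stay quiet.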